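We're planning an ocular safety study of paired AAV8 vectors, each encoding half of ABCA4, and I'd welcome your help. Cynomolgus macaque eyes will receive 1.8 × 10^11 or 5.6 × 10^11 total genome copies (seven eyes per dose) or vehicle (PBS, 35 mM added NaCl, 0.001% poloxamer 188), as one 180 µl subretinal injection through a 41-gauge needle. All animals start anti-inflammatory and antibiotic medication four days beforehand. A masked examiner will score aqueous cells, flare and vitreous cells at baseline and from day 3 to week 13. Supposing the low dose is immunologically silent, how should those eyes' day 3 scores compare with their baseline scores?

A subretinal injection is intraocular surgery. Instruments pass through the sclera and vitreous, the needle punctures the retina, and 180 µl of fluid detaches a substantial area of it from the pigment epithelium. This briefly disrupts the blood-ocular barriers, letting in protein, seen as flare, and leukocytes. It can also release pigment and a few red cells that are hard to distinguish from inflammatory cells at the slit lamp. All of this happens whatever is in the syringe, and anti-inflammatory medication reduces it without reliably abolishing it.

**Even with an immunologically silent low dose, day 3 scores should therefore be above baseline, and about the same as those of vehicle eyes.** Expect mostly trace to mild aqueous cells and flare, often with some vitreous cells, although individual eyes may score zero. Aqueous signs should largely settle over roughly one to two weeks, while vitreous cells can linger for several weeks or longer.

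Judge the vector by comparing its change from baseline with the vehicle group's change at each visit, keeping surgery and medication identical. An early rise shared by all groups is a procedural effect. Inflammation that exceeds vehicle, increases with dose, persists, or returns after the surgical response has faded would point to the vector. Adaptive responses to capsid or transgene usually take weeks, so the later examinations, especially any after medication is tapered, will be the most informative.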